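When does seeing nothing mean that nothing is there? A sheep can carry a respiratory bacterium and still test negative by PCR, because its nasal swab supplies an inhibitor along with the bacterial DNA. Dilute the extract tenfold, and the signal may appear.

Or take a protein that seems unable to bind DNA on a gel. It may have brought RNA from the bacteria that made it, probably covering its binding surface. Digest that RNA, and binding can emerge. Each negative appears to come from a passenger in the sample.

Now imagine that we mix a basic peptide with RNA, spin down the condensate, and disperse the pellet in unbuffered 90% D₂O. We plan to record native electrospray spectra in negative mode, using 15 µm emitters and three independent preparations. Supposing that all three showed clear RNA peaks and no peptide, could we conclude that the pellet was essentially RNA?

We would be arguing from silence, without knowing that the missing component is detectable in this liquid. If the medium hinders detection, it will do so in every replicate.

Our passenger is heavy water. Under these conditions it can remove a peptide's signal altogether, probably by scattering it among sodium adducts. RNA happens to escape, so those handsome peaks offer no reassurance, and we could be overlooking a major ingredient.

We can't digest a solvent, but we can replace it. Disperse a matching pellet in H₂O, keep concentration and emitter size the same, and record both polarities for each. If the peptide fades mainly in negative mode in D₂O, with increasing adduction, you have suppression. One-micrometre emitters, ammonium acetate or in-source activation should then bring part of it back.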